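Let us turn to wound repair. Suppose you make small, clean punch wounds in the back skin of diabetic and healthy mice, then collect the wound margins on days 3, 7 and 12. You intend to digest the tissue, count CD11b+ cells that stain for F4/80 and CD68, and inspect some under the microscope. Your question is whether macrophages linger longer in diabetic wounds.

Before comparing the mice, find out how much of that gate is Ly6G+.

My reason comes from a different kind of skin inflammation. In mouse ears infected with vaccinia, of one strain at the very least, Ly6G+ cells show F4/80, CD68 and a Csf1r reporter signal on day 5. Enrich for them, and most of the cells you see look mononuclear. They accumulate after the monocytes, and past day 7 they are the leading reporter-positive population. So the markers, the nuclei and the timing all invite you to say "macrophage", and you end up merging two populations.

Does that happen in a diabetic wound? It might, and your own samples can tell you. If it does, persistent Ly6G+ cells could pass for the lingering macrophages you were hoping to find.

First, add Ly6C, a viability dye and the Ly6G antibody 1A8 to the panel, along with CD19, CD90 and NK1.1 to exclude lymphocytes.

Second, prepare fluorescence-minus-one and isotype controls from wound digests, and use them to place your F4/80 and CD68 gates.

Third, select live, single CD11b+ cells lacking those lymphocyte markers, and draw the macrophage gate you originally intended.

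Fourth, and this is the step that matters most, display those cells as Ly6C against Ly6G. Divide the number that are Ly6G+ by the number in the whole gate.

Fifth, do that for both groups on all three days. A clean gate in a healthy mouse on day 3 cannot vouch for a diabetic mouse on day 12.

Then act on what you find. If Ly6G+ cells are rare throughout, your planned comparison stands. If they are plentiful, report them separately by their markers, and judge macrophage persistence from the Ly6G- cells in both groups.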